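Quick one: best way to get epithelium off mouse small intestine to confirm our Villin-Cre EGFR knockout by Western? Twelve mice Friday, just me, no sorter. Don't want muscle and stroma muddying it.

Use cold EDTA chelation, which releases epithelium while leaving most stroma and muscle behind. Scraping is quicker, but brings along EGFR-positive lamina propria and can leave some membrane proteins degraded.

Take the same 8 to 10 cm of jejunum from each mouse, flush with cold PBS, open lengthwise and cut into 1 cm pieces. Rock for 30 minutes at 4°C in 10 mL calcium- and magnesium-free PBS with 10 mM EDTA, 1 mM DTT and protease inhibitors. Transfer to fresh cold PBS and shake hard for a minute, then check a drop for villi and crypts. If release is poor, give it another 15 minutes in EDTA.

Lift out the tissue with forceps, since a fine strainer would catch your villi. Spin at 300 g for five minutes, wash once with protease inhibitors and snap-freeze. Three staggered batches of four, with genotypes mixed, should take about half a day.

Later, lyse in RIPA with inhibitors and run 30 µg on an 8% gel alongside Cre-negative littermates, looking for EGFR at about 175 kDa. Probe villin for epithelium and vimentin for stromal carryover, with a whole-intestine lane for comparison. Faint residual EGFR that tracks vimentin suggests contamination, whereas EGFR in a clean prep suggests incomplete deletion, so save a little of each pellet for recombination PCR.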